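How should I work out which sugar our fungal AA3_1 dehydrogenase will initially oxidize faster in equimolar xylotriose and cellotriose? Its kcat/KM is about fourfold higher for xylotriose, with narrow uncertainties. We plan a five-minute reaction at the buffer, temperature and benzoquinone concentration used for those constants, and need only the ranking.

You're predicting competition from separate measurements, which can mislead when close constants are carried into different conditions. In long conversions of mixed chain lengths, an AA3_1 enzyme can favour longer sugars beyond what its constants suggest, for reasons unknown.

Your sugars, however, both have three residues, their efficiencies are well apart, and you're staying within the original assay conditions. This is ordinary initial-rate competition, for which the standard calculation is appropriate. Multiply each kcat/KM by its sugar's concentration and take the ratio. The equal concentrations cancel, so report xylotriose as the one predicted to react faster.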